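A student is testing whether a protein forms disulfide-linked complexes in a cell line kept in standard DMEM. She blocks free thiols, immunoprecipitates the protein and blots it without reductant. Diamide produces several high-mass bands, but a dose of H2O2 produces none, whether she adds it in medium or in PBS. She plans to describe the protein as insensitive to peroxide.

The bands on such a blot reflect a balance between disulfide formation and removal by the thioredoxin and glutathione systems, both of which draw on NADPH.

**Question 1. What should she check before drawing her conclusion?**
She should check the glucose in her growth medium. Culture at 25 mM can leave peroxide-induced complexes undetectable even when diamide works. The likely, though untested, reason is that glucose sustains NADPH production.

**Question 2. Why did PBS not settle the matter, and what would be a better test?**
PBS removes external scavengers such as pyruvate, but the cells have still been raised on abundant glucose. She should grow them at 5.6 mM, piloting overnight and several days, then add H2O2 in that medium and sample early. She needs parallel high-glucose dishes, untreated controls for both media, and reduced lanes to confirm that new bands collapse.

**Question 3. Is the change certain to reveal complexes?**
No. The evidence is limited to overexpressed p53 in HEK293T cells, and 2-Cys peroxiredoxins form disulfides readily in high glucose. She must compare both media herself and report their concentrations.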